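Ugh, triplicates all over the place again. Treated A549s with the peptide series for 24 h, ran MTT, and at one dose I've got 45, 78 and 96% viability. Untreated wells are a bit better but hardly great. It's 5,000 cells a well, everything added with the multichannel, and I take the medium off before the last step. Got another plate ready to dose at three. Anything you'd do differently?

My bet is you're losing cells or formazan when removing the medium, with uneven seeding next.

1. Before three, check the plate under the microscope. If it's patchy, reseed, remixing the suspension between rows.

2. At dosing, check for peptide precipitate, mix each dilution and make sure all tips fill evenly. Avoid edge wells if possible.

3. Tomorrow, skip aspiration. After 3 to 4 hours with MTT, add 100 µL of 10% SDS in 10 mM HCl per 100 µL well, leave overnight at 37 °C and read at 570 nm. WST-8 also avoids removal and reads the same day.

If you must aspirate, spin the plate first, pipette gently from the wall and shake for ten minutes in DMSO. Photograph wells before and after, since fresh bare patches confirm the culprit.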